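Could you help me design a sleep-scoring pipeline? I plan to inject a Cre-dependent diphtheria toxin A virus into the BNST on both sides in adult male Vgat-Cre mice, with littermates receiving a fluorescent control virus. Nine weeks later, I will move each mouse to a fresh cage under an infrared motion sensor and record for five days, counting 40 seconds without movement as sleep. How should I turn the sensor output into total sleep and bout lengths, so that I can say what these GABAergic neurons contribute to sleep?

A motion sensor produces a sleep bout whenever a mouse keeps still, whether it is asleep, having a motionless seizure or recovering from one. That matters here because this ablation makes male mice epileptic, probably by releasing glutamatergic neurons in the posterior basolateral amygdala from feedback inhibition. Essentially all have recurrent seizures by two months, and more than a third die by four. The seizures are sporadic and occur particularly in new surroundings, including the fresh cage that starts your recording.

Build the pipeline in this order.

1. Before interpreting any sensor output, film both groups through the week-nine cage transfer, at your usual testing time.
2. Have someone blind to group score the films on the modified Racine scale: 1 for facial movements, 2 for head nodding, 3 for unilateral forelimb clonus, 4 for bilateral clonus with rearing, 5 for falling and 6 for death. Review every unexplained death as well. Normal-looking footage is only partly reassuring, as subtle or rare events can escape it.
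3. If you see seizure signs or stillness you cannot account for, first try synchronized video and EEG in a subset of each group, covering the transfer and the sensor recording itself. Use frontal and parietal skull screws with a cerebellar reference, and sample at 1 kHz.
4. Line up each sensor-defined sleep bout with the trace. Look for epileptiform discharges, and for high-amplitude bursts followed by flattening, which mark generalized seizures.
5. In the recorded mice, calculate total sleep and bout lengths twice, once with everything included and once without seizures and their recovery periods. A difference that survives could still come from chronic epilepsy.

Put cameras over the cages before the first transfer, and if the mice seize, present your sleep measures as effects of a BNST ablation that also causes epilepsy.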